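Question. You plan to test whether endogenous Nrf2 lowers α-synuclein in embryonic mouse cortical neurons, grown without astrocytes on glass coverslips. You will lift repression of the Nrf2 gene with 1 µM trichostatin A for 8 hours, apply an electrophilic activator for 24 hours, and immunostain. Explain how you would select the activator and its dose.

Model answer. A protective response is here being triggered with a potentially harmful chemical. If that harm worsens the outcome being measured, the experiment reports protection minus damage, which may be zero.

Electrophiles can cause oxidative stress, which neurons resist poorly and which promotes α-synuclein aggregation. This may be why 10 µM tBHQ, the standard activator, can induce Nrf2 targets after de-repression yet leave α-synuclein essentially unchanged. Nrf2 would wrongly be judged ineffective.

I would therefore compare stress at equal activation, giving 1, 10 and 50 µM tBHQ or 5, 50 and 250 nM CDDO-TFEA for 8 hours. I would measure the Nrf2 target Srxn1 in separate astrocytes, since repressed neurons cannot respond, and the stress gene Jun in neurons, scoring survival at 24–48 hours. This test favours 250 nM CDDO-TFEA, which does lower overexpressed or aggregated α-synuclein after de-repression, while sparing the normal synaptic pool. I would adopt it on confirming that it causes neither Jun induction nor death.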